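A biologist screening for factors that drive stem cells to differentiate would naturally assume that more days give clearer results. Yet potent factors act within one day, and the cells carrying them are then outgrown by undifferentiated neighbours. A later harvest is depleted of the very cells being sought.

Tissue engineers may likewise expect a mineralised gel to harden further under a mouse's skin. Without a bone-inducing protein, it can instead lose its mineral within weeks, possibly because its stored growth factors give only brief support. In each field, answering a weak result by waiting longer can make matters worse.

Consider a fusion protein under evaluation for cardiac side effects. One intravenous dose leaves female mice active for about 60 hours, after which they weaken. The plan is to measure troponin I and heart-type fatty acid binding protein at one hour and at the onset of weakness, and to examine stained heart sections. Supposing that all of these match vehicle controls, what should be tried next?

The tempting move is to wait for sicker animals, but the schedule already skips most of the response. The markers correspond to the dwindling cells and the dissolving mineral, and the bleed at weakness to the overdue harvest or scan. Markers can be high during apparent health and normal during illness, probably because release declines while clearance continues. The heart may thus be wrongly acquitted. The analogy is incomplete in one useful respect: the damage can outlast its signal, and can still be sought in tissue.

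Repeat the same dose and bleed at about 24 and 48 hours, adding 6–8 hours where possible, with vehicle controls at each time. Both main samples are needed to check the local pattern, since laboratories differ on whether troponin subsides after 36 hours or stays clearly raised at 48. Normal stained sections do not exclude injury, so also fix heart tissue in glutaraldehyde for electron microscopy.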